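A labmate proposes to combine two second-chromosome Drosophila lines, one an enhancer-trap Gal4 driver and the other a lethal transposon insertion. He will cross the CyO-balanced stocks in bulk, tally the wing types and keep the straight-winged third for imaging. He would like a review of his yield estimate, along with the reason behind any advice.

His estimate holds only if flies with both chromosomes are fully viable, and he should test that first. Driver chromosomes can act as mutants. In particular, 109-30-Gal4 is inserted in *sickie* and fails to complement the lethal insertion sick^NP0608, so few or no straight-winged adults are expected from those balanced stocks.

That failure has received only a brief report, and its cause is unsettled. The simplest explanation is that the driver damages *sickie* function, but a lethal shared elsewhere on the two chromosomes would give the same result. Whether his pair behaves similarly is an open question.

He should find his driver's host gene and see whether the second insertion affects it. Whatever he finds, he should then score a small cross, since mapping alone cannot exclude a shared lethal. Under full viability, n adults will all be curly with probability (2/3)^n, so he needs enough to make that unlikely. He should check the survivors' condition and fertility too.

I recommend the bulk cross if roughly a third are straight-winged, a proportionately larger one if they are fewer but healthy, and a new design if there are none.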